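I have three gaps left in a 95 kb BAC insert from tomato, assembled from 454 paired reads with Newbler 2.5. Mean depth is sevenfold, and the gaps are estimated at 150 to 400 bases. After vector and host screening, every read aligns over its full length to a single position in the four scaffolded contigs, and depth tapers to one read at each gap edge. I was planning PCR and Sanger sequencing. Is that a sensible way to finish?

Yes, go ahead with PCR. Gaps can be filled from existing contigs when the assembler has collapsed several copies of a repeat into one. That usually leaves an unusually deep contig, whose tip may match only one locus and need trimming at the others. Your reads all align fully and uniquely within the four placed contigs, and coverage runs out at the edges. The missing bases were simply not sequenced, so there is no repeat contig to recover them from.

Design a primer pair for each gap, facing inward from well-supported sequence about 100 to 200 bases back from the edges. Avoid the stretches covered by a single read, since an error there could spoil a primer. Amplify from purified BAC DNA and check for one band of roughly the expected size, which is the gap estimate plus the flanking sequence included by the primers.

Sequence each product in both directions, remove low-quality read ends, and merge the reads with the flanks through their ordinary overlaps. Use the chromatograms to settle any disagreements with thinly covered 454 bases, especially in homopolymers.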